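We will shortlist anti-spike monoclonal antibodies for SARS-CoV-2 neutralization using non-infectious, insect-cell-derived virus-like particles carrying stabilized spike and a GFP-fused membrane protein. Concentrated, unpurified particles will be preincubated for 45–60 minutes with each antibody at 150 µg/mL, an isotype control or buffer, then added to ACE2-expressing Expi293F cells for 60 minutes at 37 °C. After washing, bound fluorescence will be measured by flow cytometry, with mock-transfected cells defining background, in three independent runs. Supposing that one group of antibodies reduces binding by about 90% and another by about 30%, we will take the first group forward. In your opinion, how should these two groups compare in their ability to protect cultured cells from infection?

The 90% blockers should protect cells better, because preventing ACE2 attachment is a major route to neutralization. Insect glycans and stabilized spike could alter some epitopes, and a binding assay can miss antibodies that act after attachment. To reverse the groups, however, those exceptions would have to dominate. The receptor-binding surface is largely preserved, the GFP is on a separate protein, and the isotype control covers nonspecific effects. Moreover, 150 µg/mL is about 1 µM IgG, so an antibody achieving only 30% is a poor blocker even at a generous dose. The first group should neutralize substantially better overall, and taking it forward is sound.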